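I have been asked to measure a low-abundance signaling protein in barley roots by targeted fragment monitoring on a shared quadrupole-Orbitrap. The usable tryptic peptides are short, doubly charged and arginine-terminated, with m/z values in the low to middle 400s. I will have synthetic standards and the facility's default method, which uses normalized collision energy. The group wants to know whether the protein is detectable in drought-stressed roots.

A quick "not detected" could blame the roots for a poor energy setting. On a Q Exactive Plus, such peptides usually peak at direct collision energies of 10-12, about half the conventionally converted value. I should check for that on our machine, running standards at 10, 12, 16, 20 and the default in shuffled order. If the low settings win, I will climb from 10 in twos until signal falls and take each peptide's best energy that gives clean peaks in root digest. If nothing beats the default, I will run the roots with it.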